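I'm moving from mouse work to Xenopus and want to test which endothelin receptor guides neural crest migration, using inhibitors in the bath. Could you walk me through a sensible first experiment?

Start by comparing an ETA antagonist with an ETB antagonist in Xenopus laevis cranial crest. ETA is the better bet, given its established role in frog crest development. I'd use BQ-123 for ETA and BQ-788 for ETB, piloting 1, 10 and 30 µM against matched DMSO.

Treat from about stage 16 or 17, after crest specification but before migration, because endothelin signaling also acts earlier. Remove the vitelline membranes and keep ten embryos per agarose-coated well in 2 mL of 0.1× MMR at 18 to 22°C. Aim for 30 per condition, repeated with three females, and go by stage because timing varies with temperature.

Fix in MEMFA around stage 24 to 26 and perform in situ hybridization for twist. Measure stream length relative to head height, blind to treatment. Short streams with strong staining suggest impaired migration, whereas faint staining points toward lost identity or survival. Raise a few siblings to stage 45 for Alcian blue, since jaw defects like those in Ednra null mice are a useful sign that the drug got in.

These peptide antagonists may penetrate poorly, so if nothing happens, try a small molecule such as ambrisentan for ETA, or treat crest explants on fibronectin. Confirm hits by knockdown on one side of the embryo, leaving the other as its control. Distinguishing guidance from motility will then need a localized ligand source.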